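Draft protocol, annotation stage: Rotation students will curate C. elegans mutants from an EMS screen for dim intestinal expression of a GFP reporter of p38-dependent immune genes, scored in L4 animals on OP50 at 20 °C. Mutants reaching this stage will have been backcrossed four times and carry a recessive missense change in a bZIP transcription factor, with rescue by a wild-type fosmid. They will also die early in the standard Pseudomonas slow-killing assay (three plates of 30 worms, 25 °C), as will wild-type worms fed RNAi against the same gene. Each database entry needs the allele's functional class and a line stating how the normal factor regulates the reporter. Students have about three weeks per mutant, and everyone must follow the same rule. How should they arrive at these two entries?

The tempting entries are "loss of function" and "activates the reporter", so let's see whether the evidence forces them. A background mutation is unlikely after four backcrosses and fosmid rescue. Ninety worms can reveal a clear survival defect, and although the killing assay is warmer than the screen, we have no particular sign of temperature sensitivity. We can accept that we have the right gene and that it matters for defence.

What does the RNAi add? It appears to copy the mutant, but only for early death on Pseudomonas, which can follow from many disturbances. We haven't been told what it does to the reporter on harmless food. Recessiveness and rescue don't settle the class either, because wild-type protein supplied by a fosmid can also compete with an altered protein for partners or DNA sites.

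That matters because a bZIP factor can repress a promoter until phosphorylation turns it into an activator, as ATF-7 does downstream of the p38 kinase PMK-1. A missense protein stuck in the repressing state could be recessive, rescuable, dim and susceptible. Removing the factor could also cause susceptibility, because induction would be lost. All our observations thus fit either a broken activator or a locked repressor. We can separate them by depleting the mutant protein, which should brighten the worm only if that protein is holding expression down. Depleting the normal factor when p38 is absent tells us whether it also represses.

So every student should measure the reporter after RNAi against the factor in wild-type, mutant and pmk-1 null animals, in L4s at 20 °C. With a shared pmk-1 reporter strain, that fits three weeks. Since the feeding bacteria can themselves shift immune expression, the comparison must be empty vector in the same strain, and knockdown should be verified before trusting an unchanged signal.

If the mutant brightens, we enter an altered-function, repressing allele. If it stays dim and depleted wild type falls towards it, we enter probable loss of function. For the normal factor, dimming in wild type supports activation, brightening in pmk-1 supports repression, and both together support a p38-dependent switch. Anything else is entered as unresolved. I am confident in this rule, though we cannot yet say which class any allele will fall into.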